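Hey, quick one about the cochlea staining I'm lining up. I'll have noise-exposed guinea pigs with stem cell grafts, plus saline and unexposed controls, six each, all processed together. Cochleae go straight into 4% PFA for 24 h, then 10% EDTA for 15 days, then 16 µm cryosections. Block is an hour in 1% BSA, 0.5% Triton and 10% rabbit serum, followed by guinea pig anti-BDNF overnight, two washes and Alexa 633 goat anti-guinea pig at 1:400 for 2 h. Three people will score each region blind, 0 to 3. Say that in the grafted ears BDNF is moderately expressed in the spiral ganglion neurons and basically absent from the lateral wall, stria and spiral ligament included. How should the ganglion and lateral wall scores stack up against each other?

Your secondary will recognize the animal's own IgG as well as your guinea pig primary. These cochleae are fixed without vascular perfusion, so PFA locks plasma IgG in place, and EDTA and Triton won't reliably remove it. The stria is packed with capillaries, the spiral ligament is vascular too, and noise or surgery can increase IgG leakage. That signal could easily rival moderate BDNF staining. Rabbit serum and BSA don't mask it, and rabbit IgG may add haze if the secondary isn't cross-adsorbed. Fixative autofluorescence should be minor in the far red.

So expect the lateral wall to score well above zero, plausibly matching or exceeding the ganglion despite having no BDNF. The ganglion should show neuronal cytoplasmic signal plus background, while the wall should look vascular or diffuse. Blind scorers will faithfully record both, and your control ears won't cancel the artefact because leakage can differ between groups.

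Before staining the series, run sections from each group without primary, where I'd expect the wall to stay bright. The best fix is a validated rabbit anti-BDNF, a goat serum block and an anti-rabbit secondary cross-adsorbed against guinea pig IgG. Directly labelling your current primary would also work.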